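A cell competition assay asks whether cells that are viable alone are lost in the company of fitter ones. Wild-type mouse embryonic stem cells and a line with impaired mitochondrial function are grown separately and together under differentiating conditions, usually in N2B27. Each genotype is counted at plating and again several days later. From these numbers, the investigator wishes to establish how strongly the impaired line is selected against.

Seeding density deserves attention first. Intuition suggests that scarce food should sharpen the contest, but here scarcity favours the weaker cell. Amino acid shortage induces ATF4, the stress response effector on which that cell relies. Its elimination requires extracellular L-proline, which represses ATF4. Dense cultures probably consume their proline and can thereby switch competition off.

Plate 40,000 cells of each genotype per well of a 12-well plate, with 80,000 in each monoculture. Add a series at half these numbers and another at twice them. Replace the medium every day, holding its volume constant and its proline near 0.2 mM. Excess proline is no shortcut, because it also kills cells in monoculture.

On days three and four, express the impaired line's growth as final over seeded number. Elimination equals 1 − C/M, where C is that ratio in coculture and M is the ratio in monoculture. Work where elimination peaks and monocultures still thrive.

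The advantage of sparse plating is not seen consistently across laboratories, so treat the series as a test of it for each new genotype.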